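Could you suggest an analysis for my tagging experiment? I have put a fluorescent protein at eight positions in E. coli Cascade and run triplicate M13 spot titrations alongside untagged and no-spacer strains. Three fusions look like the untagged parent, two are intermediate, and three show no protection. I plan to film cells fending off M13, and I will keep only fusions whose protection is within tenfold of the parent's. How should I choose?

You can choose from the plates you already have, because your rule asks for nearly full phage protection.

Spot titrations become misleading when someone takes normal plaquing to mean that a variant has no interference whatsoever. Successive rounds of infection can apparently hide a weak defence, and settling that question calls for transforming induced cells with target, escape and empty plasmids. Any fusion weak enough to be hidden in that way already fails your requirement, so the extra experiment could not alter your shortlist.

First, calculate titres from spots with countable plaques, allowing for volume and dilution. Next, divide each titre by the no-spacer titre from the same day to obtain the efficiency of plaquing. Average the logarithms across replicates, and keep fusions no more than one log unit above the parent. Where there are no plaques, report a detection limit, and replate any borderline candidates with a larger volume.

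Then check the survivors for brightness under the microscope. In your records, label the bottom three as not protecting against M13.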